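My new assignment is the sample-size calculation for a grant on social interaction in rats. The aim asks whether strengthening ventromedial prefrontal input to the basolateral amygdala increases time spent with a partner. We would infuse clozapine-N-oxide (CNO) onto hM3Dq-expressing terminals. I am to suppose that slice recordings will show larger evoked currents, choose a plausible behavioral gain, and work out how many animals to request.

My calculation depends on those currents actually growing. In slices of this projection, CNO on hM3Dq terminals can make them about a third smaller. No sample size rescues an activation experiment that partly inhibits the pathway. Since different labs get different answers, I need our own measurement ahead of the behavioral budget.

I'll write it in as the first milestone.

1. We will prepare rats with channelrhodopsin and hM3Dq, alongside rats with only channelrhodopsin, and allow about six weeks.
2. We will use amygdala slices free of prefrontal cell bodies, recording at −70 mV in picrotoxin. Responses should be submaximal, around 100 pA, evoked by paired flashes at a 50 ms interval every 30 seconds.
3. Each recording gets five minutes of stable baseline followed by 10 μM CNO. The two groups must be interleaved and timed alike, or I won't be able to attribute a change to the receptor.
4. I'll average the final five minutes and calculate 100 × (CNO − baseline)/baseline. Success means a rise in the hM3Dq slices only. If controls move, we add vehicle alone to distinguish rundown from a drug side effect.
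5. I'll also divide each second response by the first, since a higher ratio with a weaker first response would suggest less release.

I should reserve money for a flat or negative result. We would try driving the terminals optogenetically, then fall back on retrogradely targeted cell bodies. Either could recruit collaterals, and each needs its own validation budget.

Even with a rise, I'll allow for confirming the direction in vivo. The behavioral count must cover four groups, crossing receptor with drug, and we must track locomotion because it could alter interaction time.

I'll request the slice animals now and make the main cohort conditional on increased transmission.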